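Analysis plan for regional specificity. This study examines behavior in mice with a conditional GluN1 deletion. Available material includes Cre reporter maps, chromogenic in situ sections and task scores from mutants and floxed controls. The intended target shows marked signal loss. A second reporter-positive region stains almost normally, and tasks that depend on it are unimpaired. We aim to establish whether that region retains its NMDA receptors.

We will treat this region as potentially mosaic, since nonlinear staining and successful behavior can conceal current loss in around half the neurons. That figure rests on limited evidence, so our endpoint will be the measured fraction of negative cells. Across several animals per genotype, we will record synaptic currents near −77 mV without magnesium, adding 15 µM glycine and GABA blockers. Slow events resistant to 20 µM NBQX and abolished by 50 µM D-AP5 define positives. Exclusively fast, NBQX-sensitive events define negatives. Controls must be essentially all positive, and intervals will allow for clustering by animal.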